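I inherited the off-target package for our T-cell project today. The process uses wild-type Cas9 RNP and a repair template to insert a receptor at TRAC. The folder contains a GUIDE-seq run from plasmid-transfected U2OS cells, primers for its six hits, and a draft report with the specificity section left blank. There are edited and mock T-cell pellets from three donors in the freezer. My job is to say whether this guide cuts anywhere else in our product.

My first thought is to run the six primer pairs and finish. Plasmid keeps Cas9 around for days, so surely anything RNP cuts would have appeared already?

That doesn't follow. More editing overall does not guarantee that every vulnerable site was found. An uncommon break may never capture a tag, and T cells may put the sites in another order, possibly through differences in chromatin, repair or delivery. I could get six negatives while the product carries an edit I never amplified. The choice of sites matters most here.

First, I'll run COSMID across the genome, permitting up to three mismatches in the 19 bases nearest the PAM. I'll merge that list with the six hits and budget for dozens of amplicons. Silence in U2OS is no reason to drop one.

Next, I'll verify that the pellets came from our actual nuclease, dose and electroporation settings, then deep-sequence the entire panel. Real signals may be just a few tenths of a percent, so each amplicon needs ample input and its own background from the matching mock. Anything faint must repeat in another donor, and I'll ask for patient material too.

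If something is confirmed, I'll try high-fidelity Cas9 and measure those sites again, checking that TRAC indels, receptor integration and viability are preserved. I won't count on a shorter guide fixing every site.

The report will explain where the candidates came from, how many I assayed with each enzyme, and how low I could detect. Support for this concern is limited, so I can't assume prediction will beat GUIDE-seq. Testing both lists will show what applies to us. I'll also note that unlisted sites, large deletions and rearrangements can escape this assay.

If the six come back clean before the rest are done, I'll write only that those six had no detectable indels and that others could be edited.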